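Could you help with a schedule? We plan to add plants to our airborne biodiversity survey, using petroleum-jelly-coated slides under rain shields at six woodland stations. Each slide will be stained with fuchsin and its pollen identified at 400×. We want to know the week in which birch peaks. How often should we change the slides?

Your schedule relies on a surface chosen for its grip, so I first asked whether the catch will be readable. A coating can hold particles well and still hinder the chemistry used to identify them. In airborne vertebrate DNA surveys, paraffin gauze yields about half the taxa of dry cotton extracted with DNeasy Blood & Tissue, possibly through such interference, and adhesive plate seals give off-target PCR bands.

For that to happen, though, there has to be an extraction or amplification to disturb. You will recognise grains by their shape, and greased slides are a long-established way of doing so.

Keep the jelly and schedule around the flowering. Start before the catkins open, change slides at the same hour daily, and continue until counts have clearly fallen. Score the same area on each slide, then sum by week for each station.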